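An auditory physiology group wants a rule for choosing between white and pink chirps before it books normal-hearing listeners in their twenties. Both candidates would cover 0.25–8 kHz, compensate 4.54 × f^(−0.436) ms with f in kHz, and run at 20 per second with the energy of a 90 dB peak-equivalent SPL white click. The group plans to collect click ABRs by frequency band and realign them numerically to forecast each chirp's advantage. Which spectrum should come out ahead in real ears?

The scalp electrode adds contributions from along the cochlea, so write the click response as Σ r_k(t), with one term per band. The chirp response is then approximately Σ g_k × r_k(t − s_k). Here s_k is the shift that offsets the travelling-wave delay, and g_k is the band's size relative to a click of identical spectrum and energy.

Numerical realignment sets every g_k to 1. It can never forecast a shrinking band, so the group must record the chirp as well as its click.

Under the planned conditions, g is about 1.4 below 0.5 kHz for both spectra. In the higher bands it stays near 1 for white, but drops for pink, to as little as two-thirds at the base. Pink thus has the same multiplier at the apex and smaller ones elsewhere.

The summed waves follow suit. White substantially boosts wave V and gives a lesser boost to the wave-I trough, while pink boosts wave V far less and wave I scarcely at all. The group should choose white and measure its advantage against a recorded white click.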